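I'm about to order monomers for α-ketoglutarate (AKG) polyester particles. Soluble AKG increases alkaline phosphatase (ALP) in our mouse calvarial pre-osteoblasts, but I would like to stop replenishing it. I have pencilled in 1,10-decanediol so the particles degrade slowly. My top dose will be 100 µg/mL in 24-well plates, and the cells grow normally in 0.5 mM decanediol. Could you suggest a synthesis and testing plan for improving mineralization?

The usual approach is to pick a hydrophobic diol for slow hydrolysis and confirm that the amount released is harmless in the medium. Its flaw is that pre-osteoblasts swallow these particles, which may concentrate the diol inside them. Maximum diol in mM is the dose in µg/mL divided by the repeat-unit mass, 284 for decanediol or 256 for octanediol. Your 0.35 mM looks safe, yet decanediol particles can strongly suppress ALP at such levels. They can also worsen macrophage inflammation.

Order 1,8-octanediol instead. Cells tolerate it better, and its particles generally promote differentiation. That substitution matters more than any refinement below.

1. Combine AKG and octanediol 1:1 by mass and stir the melt under vacuum at 120 °C for 36 hours, with no catalyst. The product should be around 11–12 kDa.
2. For greater activity, run another batch containing as much 6 kDa PEG as AKG by mass. Quantify incorporation from the proton NMR signal near 3.65 ppm. About 13% by weight is suitable, while too much gives a water-soluble product.
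3. Purify the plain polyester by dropping its dichloromethane solution into methanol. For the copolymer, drop a methanol solution into water.
4. Dissolve 50 mg in 1 mL of dichloromethane and emulsify in 10 mL of 2% polyvinyl alcohol. Homogenizing gives about 1 µm, and two minutes of probe sonication gives about a tenth of that. Remove the solvent and wash.
5. Run separate dose series around 60 µg per well for large particles and 20–30 µg for small ones, which tend to work better.
6. Accept only particles whose ALP and mineralization surpass untreated, diol-only and size-matched PLGA wells. Examine cytokines in resting and lipopolysaccharide-stimulated macrophages, expecting little change with octanediol.

This advice rests on limited culture evidence, so verify it in your cells. Measure AKG release too, as faster release from smaller or PEG-containing particles is only inferred.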